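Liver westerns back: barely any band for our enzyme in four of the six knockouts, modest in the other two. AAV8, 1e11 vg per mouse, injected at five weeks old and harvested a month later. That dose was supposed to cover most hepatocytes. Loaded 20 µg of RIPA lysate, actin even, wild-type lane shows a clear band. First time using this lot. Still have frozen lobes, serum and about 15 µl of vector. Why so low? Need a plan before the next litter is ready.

My best bet is that the mice received less functional vector than intended, through an overstated titer on the new lot, incomplete injections, or both. A true 1e11 vg of AAV8 given intravenously should reach most hepatocytes. Low expression in all six points toward the lot, while the spread suggests delivery or sex.

Start with qPCR for vector genomes in all six livers, alongside RT-qPCR for the transcript with DNase and no-RT controls. Expect roughly several to tens of copies per diploid genome. Well below one means poor delivery or vector loss.

1. If copies are uniformly low, suspect the lot. Use 2 µl for a DNase-resistant titer with transgene primers, beside a proven lot if available. Adjust the dose if it is low. A normal titer doesn't prove potency, so also request capsid purity and genome integrity data.
2. If copies vary widely and track the bands, suspect injection. Tail vein misses are common, and retro-orbital injection of 100 µl under isoflurane is often more consistent.
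3. If the two better mice are male, sex probably contributes, because females often transduce severalfold less well and need a higher dose.
4. If the knockout injures the liver, hepatocyte turnover may be removing episomes. Check serum ALT and Ki67, and compare one-week and four-week harvests. Normal growth from five weeks should cause only modest dilution.
5. If copies are good, look at the cassette. Low RNA suggests promoter silencing, especially with CMV, so switch to TBG or another liver promoter. Good RNA suggests poor translation, unstable protein, or an antibody that recognizes a human transgene poorly, which lysate from plasmid-transfected cells will help test.

Before committing the litter, pilot 1e11 and 3e11 vg by the new titer in two or three mice each and harvest at two weeks. Dilute in PBS with 0.001% Pluronic F-68 to limit adsorption. Your 15 µl may not cover both experiments, so order more now.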